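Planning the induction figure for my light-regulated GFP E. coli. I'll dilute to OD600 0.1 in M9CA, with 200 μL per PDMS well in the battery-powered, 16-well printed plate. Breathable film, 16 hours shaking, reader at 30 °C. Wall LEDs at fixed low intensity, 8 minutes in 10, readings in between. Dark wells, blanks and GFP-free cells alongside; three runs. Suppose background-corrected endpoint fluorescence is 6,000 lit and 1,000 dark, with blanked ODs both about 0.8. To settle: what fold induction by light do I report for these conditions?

Your lit and dark cultures finish at the same density, so normalising to OD leaves the ratio unchanged: 7,500 against 1,250 fluorescence units per OD. What matters is whether anything besides the light response contributes to that gap.

One candidate is heat, since an LED sits close to just 200 μL of culture and temperature affects growth, expression and GFP maturation. As a rough estimate, a low-intensity LED dissipates a few to a few tens of milliwatts, only some of which reaches the liquid. In a shaken plate exchanging heat with a 30 °C chamber, I'd expect a difference from a fraction of a degree to a degree or so. That might shift expression modestly, but producing a sixfold change would take a much larger rise or a strongly temperature-sensitive circuit. The matching ODs also argue against a major growth difference, although endpoints alone can hide one. Your intermediate readings will show whether the curves track together.

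The other candidate is stray light. LED emission reaching the detector could masquerade as GFP, but you read between illumination periods, which removes that route. Light reaching the dark wells through the PDMS would raise their baseline and make the ratio conservative. With dim LEDs and a printed frame between wells, I'd expect little of this, and nothing you describe suggests otherwise. Your blanks and GFP-free cells cover medium fluorescence and autofluorescence, which matter most for the smaller, dark value.

Report sixfold induction by light, as background-corrected fluorescence per OD600 in lit relative to dark cultures. Specify the 16-hour endpoint, M9CA, 30 °C, the LED wavelength and intensity, and the 8-minutes-in-10 schedule, and show the ratio from each of the three runs.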